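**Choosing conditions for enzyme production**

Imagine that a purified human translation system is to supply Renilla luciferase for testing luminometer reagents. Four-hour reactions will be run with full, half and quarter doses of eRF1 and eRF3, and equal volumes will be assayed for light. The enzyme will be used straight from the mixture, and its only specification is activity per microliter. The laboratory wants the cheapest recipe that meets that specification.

Compare the recipes by luminescence. Extra work is needed when light is used to judge termination, because prolonged reactions without release factors can stay bright while making some slower-migrating product. Laboratories differ on this, so a termination study should check its own reactions by blot.

The specification here is active enzyme yield, which the light assay measures directly, whichever form of the protein contributes. Assay replicates in the linear range, subtract a no-template blank, and adopt the least expensive recipe that reaches the required activity per microliter.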